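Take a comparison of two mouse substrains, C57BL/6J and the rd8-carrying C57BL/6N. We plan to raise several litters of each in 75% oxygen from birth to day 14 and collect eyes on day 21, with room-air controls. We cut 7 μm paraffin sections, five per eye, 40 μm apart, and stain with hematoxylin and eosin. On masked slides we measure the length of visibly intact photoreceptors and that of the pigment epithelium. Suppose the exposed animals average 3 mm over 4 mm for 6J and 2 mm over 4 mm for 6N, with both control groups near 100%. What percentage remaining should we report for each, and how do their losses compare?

We divide the length of intact photoreceptors by the length of pigment epithelium, which corrects for how much retina each section contains. We then average the five sections from each eye and treat the animal as the unit, keeping track of litters. The stated means give 3/4 for 6J and 2/4 for 6N. Because both room-air groups are near 100%, neither substrain has an appreciable baseline loss to subtract on this measure.

Deciding where intact photoreceptors end takes some judgement, so we should consider whether another scorer would reach a different answer. An uncertain boundary might move by roughly tens of micrometres, perhaps 0.1 mm, which is only 2.5 percentage points on a 4 mm section. The gap between substrains is a full millimetre, or 25 points. To create that gap, a scorer would have to be consistently much harsher on 6N, and the slides are masked. A stricter or more lenient reader would shift both groups in the same direction, changing the exact figures a little while leaving the difference clear.

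We therefore report 75% of photoreceptor length remaining in exposed C57BL/6J mice and 50% in exposed C57BL/6N mice, each with its variation between animals. The corresponding losses are 25% and 50%, so 6N loses 25 percentage points more, or twice as much as 6J.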